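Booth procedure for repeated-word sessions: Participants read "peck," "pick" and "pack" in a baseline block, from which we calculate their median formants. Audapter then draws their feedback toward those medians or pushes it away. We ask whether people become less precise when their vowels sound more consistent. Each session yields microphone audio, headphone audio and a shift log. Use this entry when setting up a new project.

1. Pilot gain 0 first. Processing errors may leave about half the natural deviation, even when magnification works properly. Evidence across setups is lacking, so measure ours.
2. Track both audio signals independently offline, because logs only list requests.
3. Over 40–60% of each vowel, find the F1–F2 distance from the baseline median in cents. Divide each speaker's heard mean by their produced mean to learn what was delivered.
4. When aiming for half, increase the gain only if that ratio is clearly below 0.5, since a setting of 0.5 probably reduces too little.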